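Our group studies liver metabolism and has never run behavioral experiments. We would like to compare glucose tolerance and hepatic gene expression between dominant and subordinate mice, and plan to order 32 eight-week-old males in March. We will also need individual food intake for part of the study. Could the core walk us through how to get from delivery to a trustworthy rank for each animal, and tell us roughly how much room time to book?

We suggest eight cages of four, ranked by the tube test, with about five weeks from delivery to confirmed ranks. On arrival, mark the mice and group them by similar weight. Ask the vendor for established cagemates, since unfamiliar adult males may fight. Allow two weeks to settle, checking for wounds and handling daily during the second.

Train each mouse to cross a 30 cm tube of 3 cm internal diameter, ten times daily for two or three days. Then test all six pairs per cage daily, releasing them from opposite ends. The first to back out loses. Alternate sides, clean between trials and accept ranks unchanged for four consecutive days. Confirm with a warm spot test, where cagemates compete for one warm corner on a cold floor.

Book three to four hours daily for about two weeks, plus two half days for confirmation, or roughly 50 to 60 hours. Keep a spare week, as some cages settle slowly.

Measure intake with an RFID feeder if possible, because isolation alters both rank and metabolism. Otherwise, separate mice briefly after glucose testing, recognizing that this may affect liver expression. If they must live singly from arrival, tube matches alone may give strangers too little contact to settle ranks. Book an extra week beforehand for each pair to meet once in each male's home cage, supervised, for 30 to 60 minutes. This may not hold in every lab, so check that winners repeat.

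Leave a few days between ranking and glucose testing, and collect tissue at a fixed time of day. Comparing top and bottom mice gives at most eight pairs, so check power before ordering.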